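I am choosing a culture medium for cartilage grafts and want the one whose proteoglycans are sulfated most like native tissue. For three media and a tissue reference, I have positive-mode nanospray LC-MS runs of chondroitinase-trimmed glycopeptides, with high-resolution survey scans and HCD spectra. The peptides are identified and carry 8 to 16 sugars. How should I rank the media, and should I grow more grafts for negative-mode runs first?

Count sulfates from the intact MS1 precursors you already have. Subtract peptide, sugars, adducts and any phosphate or other modification from each neutral mass, then divide by 79.9568. HCD strips sulfate, so fragment counts would blur your ranking, but gentle positive spray appears to lose little, making new grafts probably unnecessary.

Rank media by how closely their sulfate distributions match the tissue at the same peptide and chain length. Because supporting evidence is limited, overlay traces one sulfate apart first. Exact coelution suggests source loss, making those counts minimums.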